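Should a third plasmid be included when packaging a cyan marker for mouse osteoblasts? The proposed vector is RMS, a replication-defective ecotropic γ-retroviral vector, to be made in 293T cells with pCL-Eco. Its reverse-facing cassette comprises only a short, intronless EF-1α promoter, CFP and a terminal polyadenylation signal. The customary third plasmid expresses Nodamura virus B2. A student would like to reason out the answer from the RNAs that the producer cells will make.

A titer counts only those vector genomes that survive in the producer cell, get packaged and deliver a working reporter. The choice follows from what happens to those genomes.

First, the genome is transcribed in one direction and the cassette in the other, so the two RNAs are complementary where they overlap. Their pairing is the likely, though unproven, reason that inverted cassettes lose titer.

Second, this suggests two remedies. B2 suppresses RNA interference, a response to paired RNA. Alternatively, an intron carrying an antisense polyadenylation signal just after the inverted promoter is designed to shorten the overlap.

Third, the gains cannot simply be added. In the ecotropic Q vector from 293T cells, B2 reduces titer once an inverted EF-1α cassette has that intron.

Finally, that loss requires both remedies to be present. The student's cassette has no intron, and its transcript runs through all of CFP. B2 is thus the sole remedy, and in that role it raises RMS titer across several promoters. Include the B2 plasmid at the customary dose.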